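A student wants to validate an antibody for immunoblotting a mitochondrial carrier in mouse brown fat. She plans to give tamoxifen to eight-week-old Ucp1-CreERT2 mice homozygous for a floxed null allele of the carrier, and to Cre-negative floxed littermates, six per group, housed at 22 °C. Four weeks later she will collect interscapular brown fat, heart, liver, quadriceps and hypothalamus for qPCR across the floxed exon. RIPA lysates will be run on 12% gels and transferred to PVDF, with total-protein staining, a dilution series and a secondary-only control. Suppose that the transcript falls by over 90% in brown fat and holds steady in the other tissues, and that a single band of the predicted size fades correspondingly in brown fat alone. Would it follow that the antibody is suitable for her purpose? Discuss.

Losing a band when its gene is deleted is strong evidence, provided nothing else about the knockout tissue explains the loss. Tamoxifen can alter adipose tissue, but both groups receive it and have four weeks to recover. They are also littermates housed at the same temperature. Total-protein staining and the dilution series cover unequal loading and saturation, while the secondary-only control addresses signal from endogenous mouse immunoglobulin.

My most serious concern is that mitochondrial carriers are related proteins of similar size, and brown fat is packed with one of them, UCP1. If Cre or loss of the carrier reduced UCP1 or mitochondrial content, a cross-reacting band might fade too. However, it would have to fall by roughly the same 90% as the targeted transcript, which is much more than I would expect from Cre expression or one disrupted Ucp1 allele. A band persisting in heart, liver or muscle also could not reasonably be UCP1. Cross-reaction would require the antibody to show almost no independent signal from its intended target, while another protein of the same size happened to collapse in step. That is possible, but considerably less plausible than recognition of the carrier.

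I also wonder about incomplete deletion and slow protein turnover. Either could leave a misleading residual band, but the supposed result shows that the signal does fall with the transcript. A faint remainder could come from unrecombined adipocytes or stromal and vascular cells. Measuring across the floxed exon avoids counting transcripts that lack it.

Finally, steady bands in the other tissues do not prove specificity there, because the gene remains intact and those tissues contain different potential cross-reactants. That does not affect her purpose, which concerns brown fat alone.

I would go ahead as planned. With these results, the risk that the band mainly represents another protein seems low, and I am fairly confident that the antibody is suitable for immunoblotting this carrier in mouse brown fat under the conditions she tested.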